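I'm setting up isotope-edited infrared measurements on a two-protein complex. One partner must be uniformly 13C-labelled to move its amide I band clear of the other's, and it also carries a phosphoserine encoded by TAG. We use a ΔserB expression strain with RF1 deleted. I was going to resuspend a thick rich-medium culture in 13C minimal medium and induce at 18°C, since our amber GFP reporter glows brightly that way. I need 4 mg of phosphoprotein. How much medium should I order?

Order complete labelled medium, and plan on a dilute, warm culture. With RF1 gone, near-cognate tRNAs can put ordinary amino acids at TAG, and the resulting GFP still glows. Your proposed route could give abundant protein of which up to 90% has no phosphate, and the amide I band would blend all those forms together.

Work through the following with unlabelled medium before ordering.

1. Pick about ten fresh cotransformants into 25 mL of buffered, glucose-rich, non-inducing medium. Keep selection modest, for example 50 µg/mL ampicillin and 14 µg/mL chloramphenicol if those match your plasmids. Grow overnight at 37°C to an OD600 of 3–8.
2. Add 1 mL to each 100 mL of complete medium, such as Celtone complete, in 500 mL baffled flasks. Use it as the entire medium. It also provides the serine your strain requires.
3. Shake at 200 rpm and 37°C. Never concentrate the cells.
4. At an OD600 of 0.6–0.8, add 1 mM IPTG. Put flasks at 25, 30 and 37°C, and sample after several hours and the next morning.
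5. Purify your actual target and run a Phos-tag gel with an unphosphorylated control. The phosphorylated fraction is the shifted intensity over the sum of shifted and unshifted intensities.
6. Choose by that fraction, then by yield. Favour 37°C if the protein stays soluble. About 80–90% is realistic there, but the evidence covers little variety in sites and does not separate density from medium.
7. Calculate litres as required mass/(purified yield per litre × fraction × later recovery). If your values were 10 mg/L, 0.8 and 0.5, you would need 1 L.
8. Repeat with 13C medium, then check by Phos-tag and mass spectrometry. Allowing for the label, a loss of 80 Da indicates dephosphorylation, while a residue such as glutamine indicates misreading.

If the remaining unmodified protein would blur your difference spectra, try separating it by ion exchange.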